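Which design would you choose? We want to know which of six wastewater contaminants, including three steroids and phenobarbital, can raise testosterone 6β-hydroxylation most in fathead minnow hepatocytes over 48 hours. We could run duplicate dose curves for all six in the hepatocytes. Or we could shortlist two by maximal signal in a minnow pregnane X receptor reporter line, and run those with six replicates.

The second design lets one cell type decide what gets tested in another. Cells differ in how they take up and destroy chemicals, so the shortlist may omit the true leader, and replication can't recover it. Your steroids could take both places and then fade in liver cells, leaving you to name the wrong contaminant.

That is only a possibility in minnows, but zebrafish hepatocytes do show such an inversion, perhaps through steroid metabolism. Although they have no constitutive androstane receptor, phenobarbital gives them around double the activity seen with androstanol, which the reporter prefers. Effective concentrations agree much better between the assays. Take all six into hepatocytes, using the reporter just to position the doses. Let phenobarbital run to about 3 mM, confirm viability, and compare the fitted maxima.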